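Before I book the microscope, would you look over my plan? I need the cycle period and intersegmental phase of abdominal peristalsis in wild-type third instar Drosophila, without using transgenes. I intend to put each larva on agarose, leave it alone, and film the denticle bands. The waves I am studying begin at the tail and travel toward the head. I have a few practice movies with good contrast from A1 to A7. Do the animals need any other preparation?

Your plan is fine as it stands. Extra preparation becomes necessary when the subject is backward crawling, because larvae seldom produce more than two backward waves in a row. In that case, a filament of dental floss is tied around the thorax and left there to induce longer bouts. Your waves run from tail to head, which means that you are studying forward crawling. Larvae do that readily for many cycles, and a tie would only disturb the behavior you want.

1. Rinse off any food and gently blot each larva so that its bands are visible.
2. Set it in a dish with a thin layer of 0.8% agarose, and invert the dish for a ventral view.
3. Let it settle for 30 seconds. Film it undisturbed for 1–2 minutes at 30 frames per second, keeping the temperature consistent between animals.
4. Choose straight stretches with at least three consecutive waves, and take longer ones where available. Leave out turns, pauses, and head sweeps.
5. In every frame, measure the lengths of A1–A7 as the gaps between neighboring denticle bands.
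6. Find the dominant frequency f in the A7 trace. The cycle period is 1/f, which should be roughly one second.
7. Compute the multitaper coherence of each segment with A7 at f, and make sure that it is significant before trusting the phase.
8. Unwrap the phases and convert them from degrees to seconds by dividing by 360f. Fit a line to delay against segment number, and take the magnitude of its slope as the intersegmental delay.

As a check on the analysis, count the waves in one clip by eye and compare that rate with f. Also confirm that A7 shortens before the segments in front of it within each wave. You can then average the bouts within each larva and report the results as spontaneous forward crawling.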